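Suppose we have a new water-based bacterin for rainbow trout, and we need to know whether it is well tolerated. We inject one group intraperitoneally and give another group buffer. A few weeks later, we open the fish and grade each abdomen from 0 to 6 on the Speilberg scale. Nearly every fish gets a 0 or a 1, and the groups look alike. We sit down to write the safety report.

A fish pathologist would notice that these are trout, which can develop pigment without adhesions, even after plain bacterin. The Speilberg scale mainly grades adhesions and brings in pigmentation only at grades 5 and 6, so our numbers establish just that adhesions were minimal. Give pigment and adhesions their own grades: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Then look for what all these scores miss. Record abdominal fluid, and stain sections for fibrin with martius scarlet blue, always comparing with controls sampled that day.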